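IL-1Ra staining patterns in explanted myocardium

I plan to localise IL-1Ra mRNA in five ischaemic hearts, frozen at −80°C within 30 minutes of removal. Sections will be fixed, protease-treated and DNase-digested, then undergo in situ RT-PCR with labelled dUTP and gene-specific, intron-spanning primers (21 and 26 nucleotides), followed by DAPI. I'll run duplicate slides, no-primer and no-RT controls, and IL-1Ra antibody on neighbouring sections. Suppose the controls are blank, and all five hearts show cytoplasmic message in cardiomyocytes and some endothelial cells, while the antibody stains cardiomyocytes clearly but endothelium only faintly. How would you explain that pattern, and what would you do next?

My first question is whether the label marks the right product, since labelled dUTP enters any newly made DNA. Blank no-primer and no-RT slides argue against DNA repair and genomic amplification. Mispriming on other cDNAs remains possible, but it would have to generate most of the signal despite gene-specific primers, and the antibody independently supports the cardiomyocyte result. I think that unlikely.

I also wonder whether product could diffuse from myocytes into endothelium. That might explain an occasional cell, but I would expect a haze across neighbouring cell types rather than discrete cytoplasmic staining, and the faint antibody signal supports some endothelial expression.

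My reading is that cardiomyocytes are the main local source of IL-1Ra, with some endothelial cells also expressing it. In situ PCR is not quantitative, so a few transcripts can look bright, while thin endothelial cytoplasm holds little protein. Endothelium might also secrete its IL-1Ra while myocytes retain an intracellular form. Next I would co-stain for troponin, CD31 and CD68, confirm the endothelial message by probe-based hybridisation, and run isoform-specific RT-qPCR on microdissected cells, sequencing the products. Comparing peri-infarct, remote and non-ischaemic myocardium would then test the link to ischaemia.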